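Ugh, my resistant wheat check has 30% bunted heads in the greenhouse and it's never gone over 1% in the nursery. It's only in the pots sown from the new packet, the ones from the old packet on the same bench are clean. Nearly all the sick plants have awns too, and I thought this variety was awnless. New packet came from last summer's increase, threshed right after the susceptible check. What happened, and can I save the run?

Your new packet is almost certainly contaminated with seed of the susceptible check, carried over in the thresher. The awns, the threshing order and the clean pots from the old packet all point that way, and a new race or harsher greenhouse conditions would have hit both packets. Just confirm that your susceptible check is awned. If it isn't, or the plants don't match it, look for a bagging mix-up or volunteers in the increase plot.

The run is very likely usable, provided the susceptible check reached its usual level.

- Before discarding anything, score the new packet's pots plant by plant as awned or awnless and bunted or healthy. Expect heavy infection in the awned group and almost none in the rest.
- Trace the few bunted awnless heads to their plants and compare them with both checks. If they look true to type, freeze some leaf tissue and run a few markers that distinguish the two, or retest their spores on old packet seed.
- Use the old packet's pots as your resistant check, and report the others as excluded for seed admixture. Don't just remove the awned plants and recalculate, since you may not recognise every contaminant.
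- Look for off-types in any test entries from the same increase, especially those threshed after a susceptible line. Contamination could make a resistant entry look intermediate, so repeat any mixed ones.

If there are too few old packet pots to cover the run, keep the results as provisional and retest the entries you plan to advance.

Retire the new packet and rebuild the stock from uninoculated old seed, growing single head rows and discarding any with awns at heading. If the old seed is running low, request more from the original source. In future, thresh the resistant check first or by hand, and blow out the machine between lots, because it takes quite a lot of leftover grain to give 30%.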